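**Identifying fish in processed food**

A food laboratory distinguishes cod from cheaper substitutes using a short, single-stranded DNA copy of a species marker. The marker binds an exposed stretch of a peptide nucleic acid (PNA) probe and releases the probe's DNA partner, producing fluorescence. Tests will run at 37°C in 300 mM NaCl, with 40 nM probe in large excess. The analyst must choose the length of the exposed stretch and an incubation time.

DNA displaces DNA from PNA much more slowly than from another DNA strand. The rate keeps climbing through ten exposed bases and only approaches k = 10⁵ M⁻¹s⁻¹. Borrowing the all-DNA values of six bases and 10⁶ M⁻¹s⁻¹ could therefore make genuine cod read as negative.

Expose ten bases, and calculate the time to 90% signal as 2.3/(kR), where R is probe concentration. At 40 nM, expect ten minutes at best, or about half an hour at a cautious 3 × 10⁴ M⁻¹s⁻¹. Sequences differ, so first follow pure marker for at least an hour.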